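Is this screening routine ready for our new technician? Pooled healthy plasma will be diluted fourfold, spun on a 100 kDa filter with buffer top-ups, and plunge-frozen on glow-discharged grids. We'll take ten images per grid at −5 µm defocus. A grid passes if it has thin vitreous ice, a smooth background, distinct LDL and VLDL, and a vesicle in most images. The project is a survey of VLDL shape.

Best answer: Your pass mark demands a clear view of small particles in a sample that remains crowded. When the beam crosses many molecules on its way through, their images pile up as grain, and smaller targets blend into it however well the specimen was made. Here the grain comes from retained protein and LDL is what blends in. Your technician would throw away good grids and keep remaking them.

Rewrite the criteria first. Top-ups don't wash immunoglobulins or fibrinogen through a 100 kDa filter, and some albumin stays too, which is enough to obscure LDL. Pass any grid with thin vitreous ice and discernible VLDL, meaning filled spheres of roughly 30–80 nm without a bilayer. State that granularity is normal, and log 18–25 nm objects as putative LDL. Drop the vesicle requirement, since small vesicles turn up only occasionally, and set the number of screening images from pilot counts.

If you need sharper VLDL outlines, use size exclusion on a 35 nm column. It clears the background but also depletes LDL, so leave LDL off that checklist too.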